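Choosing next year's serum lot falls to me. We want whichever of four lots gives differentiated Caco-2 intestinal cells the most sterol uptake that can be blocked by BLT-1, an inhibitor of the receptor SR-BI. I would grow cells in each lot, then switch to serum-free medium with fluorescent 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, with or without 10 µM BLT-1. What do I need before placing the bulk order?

My first instinct is to rank the lots by their drop in NBD signal. But BLT-1 doesn't lower NBD uptake in Caco-2 cells fed this way, so I'd be ranking noise. It does remove more than half the uptake of 21-methylpyrenyl-cholesterol, which makes that pyrene probe my tracer.

I'll supply it at 5 µM, wash with 2 mM taurocholate buffer and lyse in 0.5% SDS. Then I'll read at 330/400 nm excitation/emission against standards in lysate, scoring each lot as untreated minus treated uptake.

A flat NBD signal won't mean a lot has switched SR-BI off. Nor will I call NBD uptake passive without testing receptor knockdown and the uptake blocker ezetimibe. Findings vary among labs, and high ezetimibe doses can reduce it in Caco-2 cells.

Our manager asks, "How far can we trust the new probe, and what if nothing drops?"

It detects BLT-1's effect under these conditions, though how closely it follows native cholesterol is unsettled. If nothing drops, I'll check inhibitor activity, SR-BI expression and the micelles, then repeat. We'll order on the pyrene ranking.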